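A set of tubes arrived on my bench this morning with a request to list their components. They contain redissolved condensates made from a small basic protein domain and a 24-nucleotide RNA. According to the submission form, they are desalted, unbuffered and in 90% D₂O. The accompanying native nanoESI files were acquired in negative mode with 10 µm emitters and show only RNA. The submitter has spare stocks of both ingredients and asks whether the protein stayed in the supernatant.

Spectra like these usually come about when someone prepares a sample for NMR, sprays what remains, and selects negative mode to suit the RNA. The solvent is expected merely to shift the masses. Yet D₂O can nearly erase a protein's signal while RNA survives, apparently because sodium adducts split the protein among many weak peaks. Desalting does not rule this out, so I cannot yet call the protein absent.

The essential control is a matched sample in H₂O. From the stocks, I will make that and versions with about 10, 25, 50 and 90% D₂O, holding concentration and emitter size constant. I will also request a condensate preparation in H₂O.

Next I will acquire both polarities from the same emitter without retuning, and replicate every condition.

For each component and polarity, I will use the strongest peak to calculate loss = (signal-to-noise in H₂O)/(signal-to-noise in D₂O). Where a peak vanishes, I can give only a lower bound. I will count sodium adducts too, looking for spacings near 22/z, or 21/z where sodium replaces deuterium. Modest losses can come from isotope broadening. A much steeper decline in negative mode, with growing adduction, indicates solvent-induced suppression.

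Then I will try to recover protein peaks from the submitted tubes, starting with 1 µm emitters. I can also add ammonium acetate or apply around 100 V of in-source activation, depending on the instrument, although that may dissociate complexes. I expect partial recovery at best.

My inventory will draw on both solvents and both polarities. H₂O has its own bias, since a basic partner can mask RNA, so amounts must come from an independent measurement such as quantitative NMR. If RNA needs unmasking, I can deliberately use negative mode, about 90% D₂O, wide tips and no ammonium salt.

The evidence covers few analytes and the mechanism is unsettled. I will rely on these controls for diagnosis and will not turn the losses into correction factors.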